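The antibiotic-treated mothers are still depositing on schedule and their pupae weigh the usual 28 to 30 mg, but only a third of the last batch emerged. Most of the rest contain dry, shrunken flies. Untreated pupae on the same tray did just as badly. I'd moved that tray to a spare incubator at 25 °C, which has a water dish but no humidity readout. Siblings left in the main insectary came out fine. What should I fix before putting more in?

Fix the humidity first. Dry, shrunken flies in both groups, with healthy siblings in the insectary, point to desiccation in the spare incubator. A water dish often cannot keep up, especially with a fan or cooling system running. Overheating is the other possibility worth checking, since the display may not reflect the temperature at the tray.

1. Move any remaining pupae back to the insectary, and keep new ones there for now.
2. Put a temperature and humidity logger where the tray stood for 48 hours. Low humidity at a steady temperature supports drying, while peaks approaching 30 °C indicate a heat problem too. You can check the sensor in a sealed box over wet table salt, where it should read about 75%.
3. Aim for 75 to 80% relative humidity, or match your insectary. Use wide pans of water with sponge wicks, and keep the pupae out of the direct airflow.
4. If that won't hold, keep the pupae in mesh-covered pots on a rack inside a closed box, above a slurry of salt and water. This maintains about 75% as long as undissolved salt remains. Air it daily and keep the brine off the pupae.
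5. Confirm that the temperature stays at 24 to 25 °C. If it peaks, move the tray away from the heater or have the thermostat checked. A heat-only incubator needs a room several degrees cooler than its setting.
6. Once the readings are steady, split a batch of untreated pupae between the incubator and insectary, about 30 in each. Use freshly deposited ones so that you test the whole pupal period. Look for similar emergence, usually 85 to 90% or better, with fully expanded wings.

If the incubator still does worse, stay with the insectary. Leave the survivors of the bad batch out of fitness comparisons, because water stress could be mistaken for an antibiotic effect.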